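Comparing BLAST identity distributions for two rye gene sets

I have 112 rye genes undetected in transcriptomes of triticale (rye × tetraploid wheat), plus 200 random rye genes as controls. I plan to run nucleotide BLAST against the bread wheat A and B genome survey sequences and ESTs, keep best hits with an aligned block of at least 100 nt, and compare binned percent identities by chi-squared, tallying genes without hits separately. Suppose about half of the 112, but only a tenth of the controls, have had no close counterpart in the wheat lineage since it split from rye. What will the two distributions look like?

A rye gene with a wheat orthologue should usually match at roughly 93–98% identity in coding sequence. One without an orthologue will often still find an older paralogue, because so many cereal genes belong to families. Such hits should fall around 75–88%, and anything much more distant will drop into your no-hit tally.

Gene loss during wheat polyploidization, or gaps in the survey sequence, could make a counterpart seem absent. However, both the A and B copies would have to be missing, with no rescue by an EST. That probably affects a few percent of genes, and both sets face the same reference. It may not cancel exactly, since dispensable genes could be both silenced and lost more often, but it is far too small to produce or erase a 40-point gap.

The hit filter also acts unequally, removing more of the 112. Yet even if half the genes without counterparts gave no hit, the low-identity class would be about 28 of 84 hits, or 33%, against 10 of 190, or 5%. Short conserved blocks will inflate some identities, but seldom to orthologue levels.

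Expect the controls to show one dominant peak in the mid-90s with a small low tail. The 112 should show a smaller peak in the same place, plus a broad second group around 75–88% and a larger no-hit fraction. Chi-squared should detect that difference readily. Use blastn settings sensitive to diverged sequences, since megablast would move much of the second group into the no-hit tally.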